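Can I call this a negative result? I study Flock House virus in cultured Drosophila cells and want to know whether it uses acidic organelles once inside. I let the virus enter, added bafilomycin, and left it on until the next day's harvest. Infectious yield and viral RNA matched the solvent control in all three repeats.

Not yet. An acidification inhibitor present throughout can leave yield normal even though the same dose, first given during rapid growth, cuts it sharply. Your repeats all share that blind spot.

Map a single growth cycle, then start bafilomycin in separate wells just after entry, before the exponential rise, halfway up, at its end and on the plateau. Harvest together and calculate log10(treated/control) against matched solvent additions.

Evidence for this reversal is narrow, so your virus may differ. Call acidification dispensable only if every start time does nothing despite confirmed vesicle neutralization.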